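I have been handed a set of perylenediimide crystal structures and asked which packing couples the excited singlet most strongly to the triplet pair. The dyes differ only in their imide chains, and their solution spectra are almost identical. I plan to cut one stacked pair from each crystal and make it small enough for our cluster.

Matching spectra cannot tell me which atoms are dispensable. A chain lying over the neighbour's π core can change the coupling up to about twofold, in either direction, and scramble my ranking. I will inspect the intact pairs, especially those with large long-axis and small short-axis slip. Hydrogen and methyl caps both lose these contacts, so wherever they occur I will keep at least ethyl, oriented as in the crystal. Support for ethyl is limited and computational, so I will check each such coupling against the full chain and lengthen the cap if they disagree.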